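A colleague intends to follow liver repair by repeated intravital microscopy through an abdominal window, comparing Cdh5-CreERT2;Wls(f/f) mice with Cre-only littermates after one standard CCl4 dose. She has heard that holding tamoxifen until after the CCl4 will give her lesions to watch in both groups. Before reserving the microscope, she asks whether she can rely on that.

Will that order injure both groups? Yes. Wls is still intact when CCl4 is given, and the genotypes show similar transaminase rises. Deleting beforehand prevents detectable damage.

Could Cyp2e1 staining tell her how much damage to expect? No. Previously deleted mice retain positive cells yet are protected, while other zonation mutants suffer lessened or undiminished injury.

What should she do? She should inject CCl4, give three daily tamoxifen doses, and confirm comparable ALT/AST on day 2. She can then compare how quickly the lesions close.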